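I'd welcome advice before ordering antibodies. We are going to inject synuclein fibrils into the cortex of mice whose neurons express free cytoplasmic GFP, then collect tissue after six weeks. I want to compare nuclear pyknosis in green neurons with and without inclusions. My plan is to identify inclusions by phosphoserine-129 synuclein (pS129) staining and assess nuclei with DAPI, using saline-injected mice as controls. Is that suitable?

Green inclusions arise when GFP is fused to synuclein and gets carried into aggregates. With strongly overexpressed A53T fusions, some can lack pS129, often in pyknotic cells, so insisting on the stain may miss deaths. Your GFP is unattached and simply fills the neuron, which leaves no GFP-defined inclusions to overlook. Set the pS129 threshold on saline controls, classify green neurons as positive or negative, and compare their pyknotic fractions within each mouse, remembering that cleared cells are invisible. Order the pS129 antibody and proceed as planned.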